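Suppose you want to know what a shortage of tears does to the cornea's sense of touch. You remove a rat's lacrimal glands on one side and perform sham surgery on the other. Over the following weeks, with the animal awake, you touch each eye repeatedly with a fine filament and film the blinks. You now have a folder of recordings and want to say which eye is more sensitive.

Each touch contains two events: the filament presses, and then it lets go. You must score them separately. About a week after surgery, a dry eye can blink less than its partner during the first event and much more after the second. Add them together, and you may announce hypersensitivity in an eye whose pressure response has dropped.

So find the frames where contact starts and ends, and ask when the lids began closing. Sort every touch into pressure only, release only, both, or neither. Your sensitivity measure is pressure only plus both, as a percentage of valid touches. Show the release-only percentage beside it, and then the sum. Keep the release window brief, and compare with equal stretches without stimulation.

Could spontaneous blinking or a capsaicin test settle the question? No, because both can rise while pressure responses fall.

The evidence for this reversal is narrow, its link to nerve loss is correlational, and we do not know what causes release blinks. In your own model, plot all three scores and see whether they disagree.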